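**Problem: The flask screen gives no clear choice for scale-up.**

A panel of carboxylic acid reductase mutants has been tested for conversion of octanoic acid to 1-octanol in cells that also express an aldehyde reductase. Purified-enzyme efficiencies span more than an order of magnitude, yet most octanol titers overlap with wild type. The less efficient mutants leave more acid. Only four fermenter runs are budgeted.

**Likely cause:** Low flux in flasks can mask differences that matter at scale. In a fermenter, a fast reductase may release octanal faster than it is consumed, stressing cells and allowing oxidation back to acid. Shortlisting by efficiency or acid clearance may eliminate the best strain.

**Action:** Pass every mutant whose growth is normal and whose titer is about wild type's within replicate variation. Disregard leftover acid. Map relative activities with v = kcat × S/(Km + S) over likely substrate levels, and also with kcat/Km. Book one run for the least active mutant that passed. Give the others to wild type, the leading flask producer, and a mutant in the widest untested activity interval.

**Check:** Plot octanol, acid and biomass against time, assaying octanal where practical. Suspect overload if slower strains grow and convert better, and test this by reducing induction. Confirm the leader in repeats and in fed-batch.

**Limits:** Slow mutants do not reliably win, and supporting evidence is slight. If stronger expression raises fermenter titer without impairing growth, choose faster ones.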